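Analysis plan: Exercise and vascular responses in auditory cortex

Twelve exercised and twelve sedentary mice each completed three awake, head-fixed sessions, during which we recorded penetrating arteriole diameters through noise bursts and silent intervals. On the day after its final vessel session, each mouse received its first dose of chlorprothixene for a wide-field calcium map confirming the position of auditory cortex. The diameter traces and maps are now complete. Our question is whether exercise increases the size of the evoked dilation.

We will use the conventional comparison of percentage dilation, with all three sessions included and no adjustment for sedation.

Chlorprothixene is a concern when it is acting during vessel recording, because it can suppress nearly all dilation behind an apparently normal wide-field calcium response. Experiments that cannot be done awake then call for about 1% isoflurane on its own, which gives a late but intact response, with reductions reported past about 1.5%. Here, every diameter was recorded before the first dose, so the drug cannot have affected the outcome.

The maps will serve to select arterioles within responsive cortex. We will balance vessel depth and width between groups, exclude movement-corrupted trials blind to group, and average the remainder. Each vessel will contribute 100 × (peak width − prestimulus width) / prestimulus width, using awake response timings. Mouse-level means will be compared by Welch's t-test, with a confidence interval, and baseline width and latencies will also be reported.

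Findings on sedation are not uniform across laboratories, so readers should check their own controls. We will do so by confirming that sedentary mice's sound responses clearly surpass silent-interval variation.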